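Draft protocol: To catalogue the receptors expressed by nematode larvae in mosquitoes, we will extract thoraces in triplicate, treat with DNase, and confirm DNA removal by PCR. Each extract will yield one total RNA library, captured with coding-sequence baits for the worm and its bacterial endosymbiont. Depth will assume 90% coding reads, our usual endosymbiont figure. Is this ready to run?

Comments: Genomic DNA would be the usual concern, but your PCR covers that. I am less comfortable with borrowing one organism's yield for another. Enrichment leaves some background, and the amount can change with the target.

Here the background is rRNA, and the bacterial figure may overstate your worm counts, leaving rare receptors off the list. Capture may not replace poly(A) selection for a eukaryote: from total RNA, only 20-30% of worm-mapped reads may be countable, against about half after selection. The cause is unknown and labs' results differ, so test it as you revise.

1. Split each extract, capturing the worm from a poly(A)-selected library and the bacterium from total RNA.
2. Pilot the least infected sample, mapping against all three genomes together.
3. Measure the target-mapped, coding and rRNA fractions, keeping multimappers so that repeated rRNA loci show.
4. Set depth to desired counts / (target-mapped fraction × coding fraction).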